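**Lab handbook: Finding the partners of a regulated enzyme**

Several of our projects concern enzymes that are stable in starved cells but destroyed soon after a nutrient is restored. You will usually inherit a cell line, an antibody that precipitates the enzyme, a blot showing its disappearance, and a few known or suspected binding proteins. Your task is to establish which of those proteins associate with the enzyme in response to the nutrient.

Use a short stimulus without proteasome inhibitor. Protecting the bait with MG-132 in every dish is tempting, but it can weaken a real interaction even as the controls improve. With HMG CoA reductase, it can preserve the bait and increase bound Insig-1 while reducing bound UBIAD1.

1. **Run an inhibitor-free time course.** Blot for bait and partners, and choose an early time when binding is detectable. Some bait loss is acceptable, because binding can persist as the bait declines.
2. **Starve the cells, then add vehicle or nutrient for that interval.** Omit extras used to accelerate degradation, since they may displace partners.
3. **Keep both arms free of inhibitor.** Adding it equally does not cancel its effect, because it can suppress the very difference you want. If bait is scarce, use more cells.
4. **Add two matching arms with inhibitor if material allows.** Some partners are recovered better that way.
5. **Lyse cold and immunoprecipitate.** For membrane baits, start with 1% digitonin and protease inhibitors to preserve complexes. Use stimulated lysate for control IgG, so that background is measured where binding is expected.
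6. **Divide background-subtracted partner signal by precipitated bait signal.** This corrects for unequal bait recovery. Check that known partners respond as expected, using more than one where possible.
7. **Retest any negative obtained only with inhibitor.** Run samples with and without it side by side. Until then, record "binding undetected in proteasome-inhibited cells."

Take particular care with enzymes under product feedback. A stabilized enzyme might make enough product to dislodge a partner, although that mechanism is unproven. Evidence for the interference itself is slim and establishes neither complete loss of binding nor how common the problem is. Step 7 checks it in your system. Inhibitors remain suitable for detecting ubiquitinated bait or testing whether degradation requires the proteasome.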